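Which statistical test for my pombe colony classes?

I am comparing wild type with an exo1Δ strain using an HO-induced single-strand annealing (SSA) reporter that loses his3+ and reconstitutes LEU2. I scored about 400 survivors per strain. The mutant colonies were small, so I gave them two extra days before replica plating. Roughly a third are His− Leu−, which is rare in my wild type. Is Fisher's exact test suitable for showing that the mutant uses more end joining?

A test on those counts can only show that growth phenotypes differ. Some or all of your double negatives could contain a perfectly good SSA product. Why such colonies fail on replicas is unknown, although growth lag and marker silencing are candidates. Extra incubation does not rule the problem out.

Pick 20 or more from the nonselective plates, plus as many wild-type ones as you can find, and sequence across the reporter. Run the parent and a Leu+ clone as controls. Restored LEU2 without the intervening DNA means SSA. You need an actual end-joining junction to claim end joining, and a blank PCR settles nothing.

Multiply your double-negative count by the fraction confirmed as SSA, add the His− Leu+ count, and divide by all colonies. Account for uninduced background and put a binomial interval on the sequenced fraction. Your whole difference might disappear, though this behavior is only thinly documented and your clones could be real end joiners.

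To see whether SSA is simply late, run qPCR time courses of both cutting and product, scaling product to each strain's 24-hour signal.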